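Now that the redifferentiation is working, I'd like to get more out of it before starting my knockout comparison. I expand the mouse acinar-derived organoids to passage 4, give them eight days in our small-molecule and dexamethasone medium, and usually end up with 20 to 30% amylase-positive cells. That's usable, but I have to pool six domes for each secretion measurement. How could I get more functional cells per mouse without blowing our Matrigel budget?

I'd shrink the secretion assay first, then move differentiation out of solid domes. Needing two domes per measurement would triple your experiments per mouse, which is an easier gain than tripling conversion.

Try one, two and three domes' worth of organoids in 50 to 100 µL of buffer, using a fluorescent amylase substrate. Release them gently with cold recovery solution, wash, and rest them for 30 to 60 minutes at 37°C. Collect a 30 minute basal sample, stimulate the same well for 30 minutes with about 100 pM cerulein, then lyse. Express release as a percentage of total amylase, and include a vehicle well. Closed cysts can trap enzyme, so open them by gentle pipetting before the wash.

If dexamethasone stays in for all eight days, try removing it at day 4, along with picropodophyllin if you use it, keeping everything else. Both help start redifferentiation but can blunt the later rise in enzyme transcripts. The gain in secretion is uncertain, so compare the schedules side by side.

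To save matrix, compare your domes with intact organoids suspended in about 5% Matrigel in low attachment plates, using the same medium schedule for both. A 300 µL well uses just 15 µL. Feed by letting the organoids settle, and count any matrix top-ups in the cost. If they tolerate suspension, use it for expansion too. If they clump or lose function, try aggregates of a few hundred cells in agarose microwells, or fall back on domes seeded 1.5 to 2 times more densely.

For more cells per mouse, improve the initial recovery before adding passages, which may cost you acinar competence. Use the whole pancreas, keep collagenase digestion brief with soybean trypsin inhibitor present, and add 10 µM Y-27632 for two days after splitting. Freeze vials at passage 1 or 2 so that each mouse supports several runs, and check that a thawed vial still differentiates. I wouldn't sort for acinar cells, since dissociation costs both yield and secretory function.

Pilot this on two or three control mice, choosing by stimulated secretion per microliter of Matrigel. Then fix the protocol, match passages, and record the amylase-positive fraction for each genotype, so that poor differentiation isn't mistaken for a secretion defect.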